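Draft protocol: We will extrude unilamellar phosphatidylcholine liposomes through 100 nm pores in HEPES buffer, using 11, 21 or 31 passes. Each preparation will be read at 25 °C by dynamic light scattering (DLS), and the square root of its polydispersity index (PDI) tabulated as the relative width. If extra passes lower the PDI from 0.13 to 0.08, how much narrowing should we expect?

Comments: The width here is inferred from a pooled signal to which particles contribute very unequally. In such measurements, a few strong contributors can exaggerate the spread while many weak ones go unseen. That is probably why PDI can rank block copolymer vesicles backwards, and why its square root can double a narrow batch's width yet understate a mixed one's.

Large liposomes also outshine small ones, so suspect the same here. Your table would show narrowing from 36% to 28%, although the extra passes might only have removed a few clumps. A PDI below 0.1 does not establish uniformity, and the narrowing can't be predicted from these values. To find out:

1. Inspect each preparation by cryogenic transmission electron microscopy for small particles and multiple bilayers.
2. Record small-angle X-ray scattering to below q ≈ π/R, where R is the mid-membrane radius.
3. Fit a vesicle model suited to lipid bilayers, allowing for instrumental smearing.
4. Compare pass numbers by the fitted radius standard deviation divided by its mean, and tabulate that in place of √PDI.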